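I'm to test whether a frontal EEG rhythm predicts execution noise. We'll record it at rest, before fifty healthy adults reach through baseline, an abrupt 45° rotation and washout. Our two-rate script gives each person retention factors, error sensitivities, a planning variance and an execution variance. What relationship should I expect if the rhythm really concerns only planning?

Reaching artefacts are the obvious worry, but the EEG comes before any reaching.

The script, though, has no term for variability that comes and goes. An omitted contribution tends to be credited to whichever included term can mimic it. In brain imaging, leaving confidence out of a regression can make activity look more strongly tied to an option's value, because the two rise together.

For me, the missing term is a burst of planning noise, and execution variance stands to receive it. I could therefore find a correlation with execution noise and assign the rhythm the wrong function.

Fast planning noise appears to increase with the fast state, x_f, so constant-noise fits understate planning and inflate execution. Before correlating anything, I'll fit its variance as s² + κ²x_f², with constant noise and error-dependent execution noise as competitors. AIC is less telling here than lag-one autocovariance, which planning noise raises and execution noise lowers. I'll compute it in 21-trial windows on residuals from the noise-free trajectories, and take my estimates from the model whose simulations follow the group's time course.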